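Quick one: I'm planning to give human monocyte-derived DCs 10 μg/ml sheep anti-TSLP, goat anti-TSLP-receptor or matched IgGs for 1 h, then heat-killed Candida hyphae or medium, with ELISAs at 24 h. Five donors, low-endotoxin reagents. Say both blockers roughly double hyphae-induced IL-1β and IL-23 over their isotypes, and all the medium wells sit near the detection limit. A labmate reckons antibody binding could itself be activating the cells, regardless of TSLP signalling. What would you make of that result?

The natural reading is that the DCs make TSLP in response to hyphae, and that it feeds back to restrain IL-1β and IL-23.

Your labmate's alternative would need the antibodies to deliver a signal of their own, through Fc receptors, contaminants or receptor cross-linking. The matched IgGs cover ordinary Fc engagement, the reagents are low in endotoxin, and the quiet medium wells show that neither blocker induces these cytokines alone. Those wells can't exclude a boost that only appears alongside hyphae, particularly for IL-1β, which needs both priming and processing.

However, your two antibodies bind different things. The anti-receptor antibody could conceivably cross-link something on the cell surface, but anti-TSLP binds a soluble cytokine. It would need a separate route, such as immune complexes, and the TSLP that DCs release is likely to be in the pg/ml range, leaving very little complex in a vast excess of free IgG. You would need two different artefacts that happen to raise both cytokines by the same amount, whereas losing TSLP signalling predicts that agreement directly.

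So I'd stay with the straightforward interpretation. If the doubling is consistent across your five donors in a paired comparison, endogenous TSLP acting through its receptor is holding hyphae-induced IL-1β and IL-23 to roughly half of what they would otherwise be.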